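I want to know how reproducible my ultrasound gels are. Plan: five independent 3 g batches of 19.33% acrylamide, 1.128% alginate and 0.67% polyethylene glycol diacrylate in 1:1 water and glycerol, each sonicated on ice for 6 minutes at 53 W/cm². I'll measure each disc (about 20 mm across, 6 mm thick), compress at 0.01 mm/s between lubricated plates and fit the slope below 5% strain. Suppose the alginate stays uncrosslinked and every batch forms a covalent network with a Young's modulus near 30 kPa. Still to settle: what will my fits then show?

Your load cell responds to anything resisting the plates, so the question is how much of that force comes from the covalent network. At 30 kPa, 5% strain gives about 0.47 N over 0.3 mm and 30 seconds, which a suitable cell reads easily. Without a network, the viscous liquid would give almost nothing at this speed.

Relaxation could add a rate-dependent stress, but your strain rate is only about 0.0017 per second. Adding even 10% to the final stress would take an effective viscosity of roughly tens of thousands of pascal seconds, far above that of 1% uncrosslinked alginate in aqueous glycerol. Trapped chains may contribute a little, similarly in each batch. Solvent drainage from a disc this size takes hours or longer, so it barely starts.

Seating deserves some care, because uneven faces can use up part of that 0.3 mm and lower the slope. You would see this as a curved toe, so set zero strain at full contact.

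Your fits should be close to linear and give about 30 kPa for all five batches, with modest scatter from disc dimensions and seating. That agreement would be a fair measure of reproducible network stiffness.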